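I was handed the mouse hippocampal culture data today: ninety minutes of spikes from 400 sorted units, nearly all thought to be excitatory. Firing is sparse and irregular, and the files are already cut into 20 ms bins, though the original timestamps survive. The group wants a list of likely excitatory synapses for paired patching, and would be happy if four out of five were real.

Ordinarily I'd rank pairs by lagged mutual information and take the top, but that also rewards a spike that predicts silence. Even among excitatory cells, such pairs can crowd the tail, and most are unconnected. Transfer entropy has the same weakness.

So my priority is the sign. I'll binarize, tabulate i's state against j's in the next bin, and multiply each score by the sign of n11·n00 − n10·n01, where 1 means firing. I'll plot unsigned score against correlation, report the tail's negative fraction, and keep only positive pairs. If that fraction is large, I can hope for several times more connections at the same precision. Otherwise I'll gain little.

Before deleting anything, though, I need to look at those timestamps, since the wrong lag can make a real synapse negative. If timing is precise and delays vary, I'll scan lags in roughly 1 ms bins and sign each pair at its cross-correlation peak. That is untested with these corrected scores, so I'll try it on simulated wiring.

Then come the smaller gains:

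1. I'll raise the retained scores to the power that minimizes skewness.
2. I'll calculate background as i's mean outgoing score times j's mean incoming score, leaving out the pair itself, regress scores on it, and keep the residuals.
3. I'll divide each residual by sqrt(max(v, median v)), where v is the product of the standard deviations of i's outgoing and j's incoming residuals.

Support for all this comes from one kind of model network. I'll simulate cultures like ours, compare widths, lags and thresholds, and count connections at 80% precision after each step. Recovery should be judged against synapses whose target ever fired in the source's bin or the next. If I blend corrected measures, I'll scale them alike, fit weights at our bin width, and test on fresh simulations.

The patchers will get candidates only. Inhibitory and unused synapses will stay invisible.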